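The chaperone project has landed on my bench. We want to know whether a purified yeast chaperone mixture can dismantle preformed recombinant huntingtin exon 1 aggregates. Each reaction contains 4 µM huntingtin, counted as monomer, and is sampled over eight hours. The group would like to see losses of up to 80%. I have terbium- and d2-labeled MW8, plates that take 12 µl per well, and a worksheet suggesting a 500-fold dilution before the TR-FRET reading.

The number to plan around is my weakest sample. The worksheet would start me at 8 nM or less, while this antibody pair needs roughly 40 nM to register aggregates by TR-FRET. Intact and dismantled material would both look like buffer.

Starting concentration multiplied by the smallest remaining fraction should be several times that floor. A 1 µM start leaves 200 nM after an 80% loss, which is enough, and it lies inside a window reaching a few micromolar. So I will dilute samples twofold in albumin and Tween-20 buffer, then mix 6 µl with 6 µl of antibodies. Doubling the 6 µl recipe gives 2 ng MW8-terbium and 20 ng MW8-d2 per well.

That window is only a guide, and chaperones might mask epitopes. I will run twofold dilutions of aggregates from 2 µM to about 20 nM, with and without chaperones lacking ATP, taking blank plus three standard deviations as the detection threshold. If dilution raises the signal, I have antigen excess and will start lower. If I cannot stay well above the floor, I will move to washed electrochemiluminescence.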